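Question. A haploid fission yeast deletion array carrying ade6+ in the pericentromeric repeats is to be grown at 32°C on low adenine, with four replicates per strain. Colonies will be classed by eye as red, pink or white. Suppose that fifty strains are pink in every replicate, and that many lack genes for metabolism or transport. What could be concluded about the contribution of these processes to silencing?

Model answer. The inference runs from a mild change in appearance to a cause several steps upstream. Wherever other causes can produce the same appearance, they can fill the weak end of a hit list. Replication does not remove them, because an irrelevant effect can be perfectly reproducible.

Redness requires a pigment to form and accumulate, as well as the reporter to be silent. Many deletions probably interfere with pigmentation alone, though that has not been demonstrated. The fifty strains therefore have a repeatable colour phenotype, and some may have silencing defects, but crediting metabolism and transport with a broad role in silencing could simply misname their role in colour.

The candidates should be chosen afresh from the whole array, by growth without adenine. Colour is about as good for severe defects, but intermediate growers include known silencing genes around four times as often as pink strains do, an estimate that has only narrow support.

Use PMG lacking adenine for about five days at 32°C, with wild-type, sir2Δ and clr4Δ controls. Assign four size grades and retain the strong and intermediate growers, without demanding a colour change or setting a pink quota. Before implicating any process, confirm the deletions by PCR and look for at least a doubling of native centromeric transcripts.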